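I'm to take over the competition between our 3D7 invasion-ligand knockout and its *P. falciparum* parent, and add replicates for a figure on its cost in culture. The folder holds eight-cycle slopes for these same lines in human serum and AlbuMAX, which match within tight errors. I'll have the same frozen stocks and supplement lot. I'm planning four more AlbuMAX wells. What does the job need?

My first thought is about the supplement. An invasion-ligand knockout can seem almost unharmed in AlbuMAX and still lose rapidly in serum. With an untested pair of lines, I would want both media before describing the cost.

But the folder already answers that question. These very lines have been compared over enough cycles, and the errors are small enough for the agreement to mean something. I'm using the same stocks and lot, so AlbuMAX alone will do.

That leaves the routine work. I'll thaw the lines, let each settle into the medium, synchronize them and mix rings 1:1. Each well gets 5 mL at 5% hematocrit and 1% parasitemia, with fresh medium daily and a split back to 1% every other cycle. I'll save DNA at the start and at each split, then get the knockout fraction, p, from calibrated qPCR. Minus the slope of ln[p/(1−p)] against cycle number is my cost.

I'll set up the four AlbuMAX wells and name the medium in the legend.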